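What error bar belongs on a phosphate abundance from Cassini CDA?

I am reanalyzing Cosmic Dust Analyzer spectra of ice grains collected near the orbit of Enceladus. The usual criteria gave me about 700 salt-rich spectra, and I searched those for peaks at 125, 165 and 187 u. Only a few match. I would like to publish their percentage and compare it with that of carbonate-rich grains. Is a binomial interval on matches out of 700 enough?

A binomial interval is suitable, but using 700 as the denominator will probably make your percentage nearly three times too low.

CDA begins recording either at the impact charge or when an abundant ion hits the multiplier. For salty ice, that ion is usually Na⁺, which is then absent from the spectrum. Chloride- and carbonate-rich grains pass the salt-rich criteria anyway, thanks to their clusters. Phosphate-rich grains lack those clusters and apparently get left out. Your denominator therefore draws on both modes, while your matches may come from just one. Tightening the signal-to-noise cut will not help.

Here is what to do.

1. Look up each event's trigger in the metadata, or infer it from whether Na⁺ and the other early lines appear. Break down the subtypes by trigger.

2. Compute the impact-triggered proportion, f, of your salt-rich set. Expect a little over a third, but measure it. If all k matches are impact-triggered, the chance probability is f^k. Use a binomial tail if there are exceptions.

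3. If that probability is small, **keep only impact-triggered spectra in both counts**. Your estimate is p = k/N, where N is the number of salt-rich spectra kept, including the k matches kept. The standard error is √[p(1−p)/N], although an exact binomial interval is better with so few.

4. Compare against impact-triggered carbonate spectra only. Count them directly, as multiplying the overall ratio by f is just a rough shortcut.

5. Include matches out of 700 as a conservative figure, and say whether your argument survives it.

The case for this rests on very few phosphate grains, and the mechanism has not been tested directly. You can probe it by trimming impact-triggered spectra just past Na⁺ and reapplying your criteria, and by looking for your three peaks in ion-triggered events outside the salt-rich class. Also, if phosphate grains trigger on impact more easily than other salts do, the revised percentage will overshoot.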